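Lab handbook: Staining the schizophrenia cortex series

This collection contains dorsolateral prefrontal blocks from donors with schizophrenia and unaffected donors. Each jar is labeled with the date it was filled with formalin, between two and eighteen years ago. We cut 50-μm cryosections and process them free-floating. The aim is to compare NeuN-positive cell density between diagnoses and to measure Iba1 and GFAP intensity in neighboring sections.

1. **Test mouse anti-NeuN Abcam ab104224 on the two-year and eighteen-year blocks.** Antibody choice matters most. This one can tolerate twenty years in formalin, while rabbit ab177487, also monoclonal, works at one year but can fail by five. Reports differ among laboratories, so verify it here.
2. **Heat sections in 10 mM citrate with 0.05% Tween 20, pH 6.0.** Stand the tubes in boiling water for 20 minutes to expose epitopes, then cool on ice.
3. **Quench peroxidase, permeabilize and block.** One hour in 50% ethanol aids penetration, and two hours in 10% goat serum with 1% albumin limits background.
4. **Apply primary at 1:5,000 for 18 hours at room temperature.** Amplify with biotinylated anti-mouse IgG (1:200), then avidin-biotin complex, for an hour each.
5. **Develop in glucose oxidase-nickel-DAB for about ten minutes.** Identical timing keeps sections comparable.
6. **Recheck blank sections with cresyl violet and another antibody.** Unlabeled neurons may still be there.
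7. **Match diagnoses by jar date.** Storage can lower NeuN, Iba1 and Nissl intensity yet raise GFAP, so no shared correction works.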